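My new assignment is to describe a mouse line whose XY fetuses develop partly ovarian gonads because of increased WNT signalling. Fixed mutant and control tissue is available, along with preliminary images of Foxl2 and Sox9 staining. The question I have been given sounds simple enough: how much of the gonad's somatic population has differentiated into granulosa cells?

Most people would begin by equating Foxl2-positive, Sox9-negative cells with granulosa cells, perhaps discarding interstitium and rete. I expect that could overstate differentiation. Supporting-like cells can share that profile, and with Znrf3 loss they become numerous and apparently occupy the ovarian poles too. The evidence comes from one mutant on one background, so I must look in ours.

That means co-staining Foxl2, Sox9, Nr5a1 and Pax8, then recording poles, centre and mesonephric border individually. Above all, I must judge Pax8 against negative-control background, because the most feminised supporting-like cells express very little.

Cells with Foxl2 and Pax8 go in a separate column. Those with Foxl2 but neither Pax8 nor Sox9 are candidate granulosa cells, which I will express per hundred gonadal somatic cells, next to the simpler count.

No known marker settles identity, and this panel has not been validated. Before claiming real proportions, I need whole transcriptomes of single cells, clustered with XX and XY controls of the same strain and stage, to distinguish granulosa cells, supporting-like cells and precursors.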